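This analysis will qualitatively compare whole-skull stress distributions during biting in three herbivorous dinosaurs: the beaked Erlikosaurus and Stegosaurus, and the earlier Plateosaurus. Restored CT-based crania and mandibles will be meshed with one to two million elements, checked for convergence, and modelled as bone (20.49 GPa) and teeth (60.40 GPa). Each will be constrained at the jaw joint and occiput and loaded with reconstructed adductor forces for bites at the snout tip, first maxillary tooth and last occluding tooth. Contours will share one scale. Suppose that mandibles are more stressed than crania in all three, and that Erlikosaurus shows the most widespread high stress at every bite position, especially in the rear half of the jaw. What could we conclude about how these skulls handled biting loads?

The models contain only bone and teeth, although Erlikosaurus and Stegosaurus probably carried keratin beaks. A sheath would spread contact loads and reduce stress in the bone beneath it, especially during tip bites. To overturn this comparison, however, it would have to unload the rear of the jaw. Keratin is considerably less stiff than bone, and a covering at the front would barely change the bending loads farther back, which are set by the muscles, joint and bite point. The pattern also persists in tooth bites that bypass the beak, and Stegosaurus lacks its sheath too without showing equally widespread stress. The omission therefore affects local detail at the snout and leaves the broad comparison standing.

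We would conclude that, under their reconstructed muscle loads, the mandible was the more highly stressed structure in all three animals, consistent with a slender beam working against a deeper, braced cranium. Erlikosaurus experienced the most extensive high stress wherever it bit, particularly in the posterior mandible, while Stegosaurus and Plateosaurus accommodated their own biting loads with less.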